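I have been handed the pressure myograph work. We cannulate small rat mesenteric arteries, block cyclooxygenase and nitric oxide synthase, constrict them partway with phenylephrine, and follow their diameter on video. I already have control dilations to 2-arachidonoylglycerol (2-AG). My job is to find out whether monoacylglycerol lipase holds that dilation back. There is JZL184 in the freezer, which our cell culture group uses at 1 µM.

First I must find a concentration of JZL184 that leaves the constricted diameter alone. I will start at 300 nM and watch inhibitor and vehicle vessels, without 2-AG, for as long as a curve takes. If the inhibitor widens them, I will go lower.

Borrowing the 1 µM is risky because JZL184 above 300 nM can relax these arteries itself, and the camera cannot distinguish that from protected 2-AG. Extra phenylephrine would only conceal it. The threshold is thinly documented and may differ under pressure, so my own check decides.

Since binding is covalent, I can let time do the work. I will incubate for 40 minutes, then add 2-AG cumulatively from 1 nM to 10 µM. Percentage dilation is 100 × (current diameter − constricted diameter)/(baseline diameter − constricted diameter). I will compare pEC50 values if the curves plateau, and areas otherwise.

For corroboration I will use the less selective inhibitor MAFP at 30 nM, checked the same way. If neither enhances dilation, I will incubate longer or verify enzyme inhibition before adding more.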